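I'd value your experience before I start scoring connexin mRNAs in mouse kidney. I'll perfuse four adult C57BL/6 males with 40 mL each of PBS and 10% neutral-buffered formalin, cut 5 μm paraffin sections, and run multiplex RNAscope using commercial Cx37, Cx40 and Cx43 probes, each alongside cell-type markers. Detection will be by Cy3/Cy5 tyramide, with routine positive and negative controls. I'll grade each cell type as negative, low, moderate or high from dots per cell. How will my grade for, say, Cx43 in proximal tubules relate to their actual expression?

Let's start with what RNAscope was built for, which is thin sections of formalin-fixed, paraffin-embedded tissue. It relies on preserved RNA, reasonably even probe access and dots that stand out from background. Our promptly perfused kidney at 5 μm fits well, assuming the usual immersion fixation before embedding and suitable pretreatment.

Suppose we see only sparse Cx43 signal. Could the probe simply be inefficient? A standard probe has around twenty oligonucleotide pairs, and only a few need to bind to give a dot. Moderate losses in binding therefore tend to dim dots before removing them. To turn high expression into low, we would need a severe failure specific to Cx43, since general RNA damage or poor access would also affect our positive control. That is unlikely for a commercial probe against a long, well-characterised transcript. Crisp Cx43 dots in other cells on the section would reassure us further.

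Where kidney does differ is the strong autofluorescence of its proximal tubules. That is worst in the blue and green channels, though, and we are using bright tyramide deposits in Cy3 and Cy5. To shift a grade, background would have to mimic discrete dots, which we would see in the same tubules on our negative control. It matters mainly at the boundary between negative and low, and we shouldn't count smooth haze.

So we can expect our grade to be a fair ordinal measure of Cx43 mRNA in proximal tubules. With the controls behaving, sparse dots above background mean low expression, and negative means below detection. The counts will fall short of whole-cell copy numbers because we section only part of each cell and miss some transcripts, while merging dots compress the top grade. We can score with fixed thresholds as planned, remembering that the grade describes mRNA and doesn't measure protein or working gap junctions.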